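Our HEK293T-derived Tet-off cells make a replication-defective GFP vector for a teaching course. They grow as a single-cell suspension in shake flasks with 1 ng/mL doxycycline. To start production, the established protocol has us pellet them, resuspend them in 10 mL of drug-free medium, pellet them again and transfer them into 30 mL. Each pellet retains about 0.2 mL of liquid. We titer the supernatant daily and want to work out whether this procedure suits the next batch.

Daily titers reflect both how far doxycycline has fallen and how many productive cells remain. The choice of procedure follows from those two quantities.

For the drug, a retained volume r at concentration C carries an amount C × r. Adding fresh volume V gives a concentration of C × r/(r + V). Here the first resuspension leaves 1 × 0.2/10.2, or about 0.02 ng/mL. The second multiplies that by 0.2/30.2, leaving roughly 0.0001 ng/mL, apart from drug inside cells.

For the cells, losses at induction carry into every harvest. When 293T producers grow attached to plastic, a wash can loosen the layer and tends to reduce the multi-day total. Such cultures should simply be drained and refilled, since dilution is enough at this dose.

These cells, however, grow in suspension. They have no layer to disturb, and centrifugation recovers them at each exchange. Go ahead with the established protocol, including its wash. Spin gently, check viability as usual, and calculate batch output by summing titer × volume over the harvests.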